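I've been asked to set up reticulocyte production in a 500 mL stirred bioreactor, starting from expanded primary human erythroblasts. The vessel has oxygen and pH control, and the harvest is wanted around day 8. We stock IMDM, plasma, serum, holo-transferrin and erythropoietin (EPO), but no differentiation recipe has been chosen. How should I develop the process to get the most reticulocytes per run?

The easy course is to fill the vessel with whatever is on the shelf and then tune the controls. That would fix one choice before any testing began. Optimisation only finds the best result within its starting assumptions, so a restrictive starting material can survive months of careful work.

For me, that material would be IMDM. In static culture it gives about 20–30% enucleation on day 8, even with 10% plasma, against over 50% and more cells in human plasma-like medium (HPLM). Since the cause is unknown, and the advantage is unproven in bioreactors, I can only suspect that it survives stirring. If it does, I could lose half my output and go looking for shear damage.

Because the base alone can limit differentiation, it will be my first variable. I'll order HPLM and add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO, which are sufficient in static culture. Cells from three donors will go into both bases, with the same supplements and density, in small stirred vessels and static controls. After feeds on days 3 and 6, I'll calculate day 8 reticulocytes per erythroblast seeded. Whichever base yields more under stirring will go into the reactor.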